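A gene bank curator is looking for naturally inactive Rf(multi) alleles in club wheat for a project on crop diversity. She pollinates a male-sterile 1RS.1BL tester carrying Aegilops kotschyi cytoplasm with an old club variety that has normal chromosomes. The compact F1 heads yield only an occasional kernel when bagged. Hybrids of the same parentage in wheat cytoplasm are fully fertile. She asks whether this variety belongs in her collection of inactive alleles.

The telling detail is that sterility has been seen only in the first hybrid generation.

**1. Has she shown that the allele is inactive?**

She has not. A restorer can appear to fail in an F1 and then work normally, at the same single dose, in backcross progeny. Her fertile hybrids point to a cytoplasmic effect without locating any defect on 1BS.

**2. What should she do next?**

She should fertilize the sterile F1 with 1RS.1BL maintainer pollen and use markers to find the 1B + 1RS.1BL offspring, about half the total. She should then count kernels per spikelet in bagged heads, growing a single-dose restorer, the tester and wheat-cytoplasm plants alongside.

**3. How should she interpret the outcome?**

Seed set like that of the single-dose restorer, usually around 2 kernels per spikelet, means the allele works. This is the likeliest result, though the evidence is too narrow to promise it for club wheat. The variety qualifies only if sterility holds through repeated backcrossing and with another tester.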